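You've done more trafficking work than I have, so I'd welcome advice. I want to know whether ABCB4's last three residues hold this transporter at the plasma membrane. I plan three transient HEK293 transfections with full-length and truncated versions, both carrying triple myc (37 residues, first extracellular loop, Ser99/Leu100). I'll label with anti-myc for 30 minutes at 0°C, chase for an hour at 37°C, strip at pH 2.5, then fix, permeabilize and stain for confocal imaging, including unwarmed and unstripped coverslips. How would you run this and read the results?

The obvious reading is that more acid-resistant myc signal with the truncation means those residues help keep ABCB4 at the surface. I'd label live cells, wash cold, chase, then chill and strip. Unwarmed, unstripped coverslips give starting surface label, and unwarmed, stripped ones should be nearly blank. With fixed confocal settings, I'd measure a few dozen moderately expressing cells per condition blind, subtract that stripped background, divide by each construct's starting label, and treat the three transfections as replicates.

Could 37 extra residues in that loop spoil things? They might reduce lipid transport, but you're measuring removal from the surface, and the antibody only labels protein that got there. Both constructs carry the same insert, across the membrane from the cytoplasmic tail, so it would have to alter that tail's role specifically to mislead you. That seems unlikely, and I'd keep the tag.

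So the straightforward reading holds. A larger internal fraction for the truncation supports a retention role, through slower uptake or faster recycling of the full-length protein, while equal fractions argue against one over that hour.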